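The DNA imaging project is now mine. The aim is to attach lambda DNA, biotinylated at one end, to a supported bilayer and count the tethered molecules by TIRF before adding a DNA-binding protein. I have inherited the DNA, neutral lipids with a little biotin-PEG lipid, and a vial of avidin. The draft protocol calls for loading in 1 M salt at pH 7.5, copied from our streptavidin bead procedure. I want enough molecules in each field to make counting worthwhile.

I should choose salt for this particular linker. Screening helps negatively charged polymers approach acidic streptavidin, but avidin is positive, so it removes a helpful attraction. With actin, that can leave the surface almost empty despite biotin's affinity.

Applying this to DNA is an extrapolation. I will start at 50 mM KCl and compare counts at 250 mM and 1 M, using equal DNA and loading times. Each condition gets a biotin-blocked partner, and I will count in imaging buffer. If blocked surfaces retain much DNA, I will try neutravidin.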